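# Block and bind in one step in protein lipid overlays

On hand-spotted PVDF, the usual overlay, which blocks first and then adds protein for an hour, gives weaker signals than a single 1.5-hour incubation with blocker and protein together. Expect the usual approach to leave some spots much fainter, erratic or missing altogether. Use the combined step, which gives clearer, more repeatable spots while negative controls stay blank.

This isn't a like-for-like comparison, because the longer protein incubation could explain part of the gain, although bench experience suggests that extra time adds little. Blocker that arrives first may cover the small lipid head groups, or pre-blocking may instead wash lipid off the membrane. The same fix applies either way.

1. Spot 0.5–1 µL of each lipid onto PVDF in a volatile solvent, such as 65:35:8 chloroform:methanol:water. Start with tenfold dilutions from 10 to 0.01 mg/mL, and dry for 30–60 minutes.
2. Prepare fresh 3% BSA or 5% skimmed milk in PBS with 0.1% Tween 20 (PBST). Mix in the tagged protein at 1–5 µg/mL.
3. Put the dried membrane directly into this mixture, and rock for 1.5 hours at room temperature.
4. Wash four times for 10 minutes each in PBST.
5. Incubate with primary and then HRP-conjugated secondary antibody, each in blocking buffer for one hour at room temperature, repeating the washes after each.
6. Detect by chemiluminescence, avoiding saturation.

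Include a solvent spot, nonbinding lipids, an unrelated protein with the same tag, and a known binding pair. Either format can give false positives, so confirm new interactions by liposome sedimentation or microscale thermophoresis.

To strengthen a weak signal, raise the lipid concentration, since signal rises with it until saturation. Bench experience suggests that larger spots and longer incubations add little, extra protein risks background, and stale buffer can cause failure.

The advantage holds on PVDF in PBST for PI3P with G302, phosphatidylglycerol with Arabidopsis ROP6, and phosphatidylserine or unsaturated C18 fatty acids with the Arabidopsis AHA2 C-terminus. Pre-blocking still detects many interactions, so an assay that already gives clear signals need not change. Western blots should still be blocked first.

With nitrocellulose, Tris buffers or commercial strips, the combined step is still the best bet, but check before relying on it by running replicate strips both ways with controls, equal protein incubation times and one exposure. Keep pre-blocking only if it gives at least as much signal or the combined step lights up your negative controls.

By default, put the dried membrane straight into fresh blocking buffer that already contains your protein, and never treat a blank pre-blocked membrane as proof that a protein does not bind.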